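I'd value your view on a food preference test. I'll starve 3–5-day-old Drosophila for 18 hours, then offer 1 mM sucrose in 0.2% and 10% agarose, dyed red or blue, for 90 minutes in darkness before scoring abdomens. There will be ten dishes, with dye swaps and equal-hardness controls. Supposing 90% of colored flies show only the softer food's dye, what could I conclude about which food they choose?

My first thought is that they prefer soft food, but abdominal color records what a fly managed to swallow. That reflects choice only if both foods can be eaten. At 0.2%, agarose is barely a gel, whereas 10% is a tough solid from which a sponging proboscis will probably draw very little. A fly could try both equally often and still show only the soft food's dye, and 1 mM sucrose offers little incentive to persist. That bias points the same way as your result and could account for all of it.

Would the controls catch it? Dye swaps address color bias, and an even split at equal hardness doesn't show comparable intake. I'd need to see how many flies become colored, and how strongly, with only 10% available. I'd also try a firm but edible gel, around 1–2%, and film feeding attempts under infrared.

As it stands, you could conclude that detectable intake came mostly from the softer food, but you couldn't conclude that the flies chose it.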